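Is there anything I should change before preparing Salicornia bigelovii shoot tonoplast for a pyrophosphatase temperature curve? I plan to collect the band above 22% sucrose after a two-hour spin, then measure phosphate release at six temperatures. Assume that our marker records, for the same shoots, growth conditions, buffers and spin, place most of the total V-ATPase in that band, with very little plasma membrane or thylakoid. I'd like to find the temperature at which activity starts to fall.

The standard light cut keeps whatever stays above 22% sucrose, and its weakness is that any denser tonoplast gets discarded unseen. That matters when S. bigelovii shoot microsomes are spun overnight on sucrose gradients. Their tonoplast then settles around 26–31% sucrose, an estimated 1.12 g/mL. Someone starting without recovery information should therefore use a continuous gradient and pool the fractions at the V-ATPase peak.

Your marker records settle the matter for your preparation, though. They cover the same material and the same protocol, and they address both recovery and purity. In particular, they describe the band's share of total V-ATPase, which a strong signal in an equal-protein lane could not tell you. Where the vesicles would end up in a different, overnight procedure doesn't override that, and switching would cost you a night to locate membrane you already recover.

Keep your buffers and two-hour spin as they are. Collect the band above 22% sucrose, divide it among the six temperatures, and measure your curve.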